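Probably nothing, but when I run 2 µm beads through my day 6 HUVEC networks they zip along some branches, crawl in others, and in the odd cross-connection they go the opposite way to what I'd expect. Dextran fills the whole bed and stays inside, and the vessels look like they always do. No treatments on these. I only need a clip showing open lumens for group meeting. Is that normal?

Yes, that's normal. Flow depends steeply on vessel width, so beads race along some routes and crawl along others. Cross-connections follow the local pressure difference between their ends, which can run against the overall flow. Dextran filling the bed and staying inside tells you the lumens are open and the walls are holding.

For the clip, pick a field with several flowing branches and record 10 to 20 seconds at 10x and around 20 to 30 frames per second. Start soon after adding the beads, before the reservoirs level out, and reduce the height difference or exposure if they streak. A dextran still of the same field makes a good companion on the slide.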